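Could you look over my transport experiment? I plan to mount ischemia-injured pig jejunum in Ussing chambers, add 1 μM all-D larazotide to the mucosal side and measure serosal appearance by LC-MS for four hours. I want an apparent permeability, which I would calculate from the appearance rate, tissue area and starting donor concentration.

Measure the donor concentration throughout. On this preparation the D peptide is trimmed at its glycine ends and lasts only around twice as long as the L peptide, so expect most to be gone by four hours. Dividing by the starting concentration would then understate permeability. Other labs' experience is uneven, which makes your own time course essential.

Run both forms at 1 μM on matched tissue, with tissue-free controls. Sample both baths at 0, 30, 60, 120 and 240 minutes for parent and products clipped at one or both ends. Include the product missing one N-terminal glycine, which dominates for D, whereas C-terminal loss dominates for L. For each short interval, divide the intact peptide's appearance rate by area and mean measured donor concentration.

Is that certain to give the true permeability? No. Peptide could also be retained or cleaved while crossing, so the value remains an apparent one.

If the donor level holds, keep your design. If it drops as clipped products build, choose a transport window around the measured half-life and test several concentrations instead of simply loading more.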